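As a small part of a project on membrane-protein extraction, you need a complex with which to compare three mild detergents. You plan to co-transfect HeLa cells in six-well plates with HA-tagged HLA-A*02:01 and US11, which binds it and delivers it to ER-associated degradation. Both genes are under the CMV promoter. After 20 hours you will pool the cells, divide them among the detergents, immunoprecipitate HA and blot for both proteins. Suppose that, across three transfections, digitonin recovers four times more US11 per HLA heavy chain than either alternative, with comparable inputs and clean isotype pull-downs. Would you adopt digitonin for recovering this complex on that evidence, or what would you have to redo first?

Comparing detergents by co-immunoprecipitation is most straightforward with a stable complex that is equally abundant in every sample. Your pair is less obviously stable, since US11 sends the heavy chain for destruction, and that could have left you with almost nothing to pull down. However, you are recovering both proteins in three transfections. Strong CMV-driven expression keeps supplying new molecules, and pooling the cells before division gives each detergent the same starting population, however fast it turns over. A proteasome inhibitor is therefore unnecessary, and could add dislocated heavy chains that no longer bind US11.

The measurement also depends on the ratio meaning what you think it does. A detergent that extracted little heavy chain or unusually large amounts of US11 could shift it without preserving the interaction any better. Your comparable inputs argue against that, and normalizing to precipitated heavy chain accounts for ordinary variation in capture. Endogenous HeLa class I molecules may compete for US11, but they are equally present in every aliquot. A fourfold difference across independent transfections is also well beyond the usual scatter of a blot.

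Then there is specificity. Clean isotype controls make sticking to beads or antibody an unlikely explanation. Digitonin can retain lipids and neighbouring proteins, and overexpression can encourage association, which would matter if you were claiming a new direct interaction or a native stoichiometry. You are instead choosing how to recover a known pair, and retaining the membrane contacts that hold it together is part of what you want the detergent to do.

Yes, adopt digitonin for recovering this complex, with nothing to redo first. I am confident that your evidence supports it as the best of the three under your conditions.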